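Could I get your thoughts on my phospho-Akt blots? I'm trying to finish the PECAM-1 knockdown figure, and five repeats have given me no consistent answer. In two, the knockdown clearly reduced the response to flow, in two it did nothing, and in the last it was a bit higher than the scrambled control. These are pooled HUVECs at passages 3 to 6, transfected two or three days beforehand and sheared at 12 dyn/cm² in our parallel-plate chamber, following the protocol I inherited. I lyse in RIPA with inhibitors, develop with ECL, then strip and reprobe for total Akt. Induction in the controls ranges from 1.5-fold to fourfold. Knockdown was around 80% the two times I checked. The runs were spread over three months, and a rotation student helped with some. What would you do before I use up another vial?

My best bet is a variable static baseline, since serum and handling both activate Akt. First, rerun leftover lysates together, with phospho and total Akt on separate gels and unsaturated exposures. If the repeats now agree, blame stripping or ECL. Probe PECAM-1 too, since three knockdowns are unverified, and compare results by passage, operator and transfection interval.

Then standardize on passage 3 or 4, confluent cells, 72 hours after transfection and one operator. Starve for four hours in 0.5% serum without growth supplements, and mount static controls identically.

Pilot 0, 5, 15 and 30 minutes in control cells, then run four paired repeats at the peak, checking knockdown each time. If controls tighten but the effect stays inconsistent, report all valid runs, as PECAM-1 may contribute little here.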